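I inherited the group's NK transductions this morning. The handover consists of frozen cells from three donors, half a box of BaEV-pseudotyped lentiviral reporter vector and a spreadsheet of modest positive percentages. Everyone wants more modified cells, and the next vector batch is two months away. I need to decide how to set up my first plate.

My instinct is to double the dose, but that would empty the box without doubling the yield. Viscosity is the stronger lever. Methylcellulose at about 3 cP should buy me something like five- to eightfold without noticeably hurting the cells. An enhancer would do less alone and nothing extra in combination, so I won't order one. Luckily I have BaEV, since thickening seems to help only when the cells carry the envelope's receptor.

I can't judge thickness by eye, and too much loses ground. I'll run dilutions of a 3% stock through a capillary viscometer at 37°C, take cP as 0.69 times the sample-to-water time ratio, and interpolate on log viscosity. The target applies after everything is in the well.

I'll use 100,000 week-expanded cells in 200 µL with 100 U/mL IL-2, washing at 24 hours. The evidence is slim, so each donor gets plain, 2, 3 and 5 cP wells at two low vector doses. Early signal can be borrowed protein, so I'll count live positives on day nine, then test killing.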